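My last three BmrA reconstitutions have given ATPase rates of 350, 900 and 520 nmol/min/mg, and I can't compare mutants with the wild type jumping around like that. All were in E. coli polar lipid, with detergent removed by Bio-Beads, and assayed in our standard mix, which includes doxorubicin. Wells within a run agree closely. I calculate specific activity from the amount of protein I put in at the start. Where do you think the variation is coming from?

My best bet is that different amounts of BmrA are surviving each reconstitution. Dividing by input protein makes anything lost to aggregation or the beads look like lower activity, and your tight replicates suggest the assay itself is sound. I'd consider three causes, in this order.

1. Protein recovery varies. Run leftovers from all three preparations on a Coomassie gel beside about 0.2 to 2 µg of purified BmrA, and recalculate the rates by densitometry, which avoids the lipid interference you get with Bradford or BCA. If the rates converge, you have your answer. Aggregates still count on a gel and pellet with liposomes, so use sucrose flotation to measure what is actually incorporated.

2. Detergent removal varies. Fast removal can aggregate protein, while residual detergent alters activity and leakiness. Use washed beads that have never dried out, weigh them consistently, and fix the temperature and timing, for example three additions an hour apart at room temperature. If an extra hour with fresh beads changes the rate per measured protein, suspect residual detergent.

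3. ATP access varies. Protein facing inward or buried in multilamellar vesicles contributes nothing. Extrude the starting liposomes through 200 or 400 nm filters and keep the detergent, lipid and protein ratios constant. Compare accessibility by protease digestion of intact and solubilised vesicles, since opening them with detergent in the ATPase assay also changes turnover.

Start with the gel, and assay all three preparations together in fresh mix if they have been stored comparably. If the uncorrected rates now agree, look at differences between assay days, including the ATP and doxorubicin stocks. Include wells without doxorubicin, which usually stimulates BmrA only modestly but could affect your mutants differently, and with vanadate to define background.

For the mutant comparison, reconstitute wild type alongside every set from one aliquoted lipid stock. Report activity per recovered protein as a percentage of that wild type over three independent reconstitutions, which works even if some scatter remains.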